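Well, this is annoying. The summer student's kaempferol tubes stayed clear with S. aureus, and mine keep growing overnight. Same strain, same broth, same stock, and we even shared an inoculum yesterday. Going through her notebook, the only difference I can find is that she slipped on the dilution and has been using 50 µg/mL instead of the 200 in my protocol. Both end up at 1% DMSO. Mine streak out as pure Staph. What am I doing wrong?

Probably nothing. My best bet is that 200 µg/mL is too much. Kaempferol can inhibit S. aureus within a narrow window, with growth returning at just two to four times the MIC, often called the Eagle effect. The cause isn't settled, but it is poorly soluble in water and may precipitate or aggregate. Results vary between strains and labs, so check it in yours.

The cloudiness could also be precipitate rather than growth. A pure streak won't settle that, since inhibited Staph still grows when plated.

Run 6.25, 12.5, 25, 50, 100, 200 and 400 µg/mL at 1% DMSO, with uninoculated twins and a solvent growth control. Have her set up the same series, and do viable counts at the start and next morning.

- If counts rise at 200 but not 50 for both of you, the window is real. Crystals under the microscope or a yellow pellet after spinning the 200 blank would point to precipitation.
- If your cloudy tubes show no rise in count, the compound is working and you are seeing precipitate.
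- If only her tubes inhibit at matching concentrations, watch how she adds the compound and recheck her dilution.

Make each dilution in DMSO at 100 times final strength, then add it to warm broth while vortexing. If 50 holds up in your hands, change the protocol and report the lowest concentration that reproducibly prevents growth, along with the higher ones that permit it. Her slip may have done you a favour.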